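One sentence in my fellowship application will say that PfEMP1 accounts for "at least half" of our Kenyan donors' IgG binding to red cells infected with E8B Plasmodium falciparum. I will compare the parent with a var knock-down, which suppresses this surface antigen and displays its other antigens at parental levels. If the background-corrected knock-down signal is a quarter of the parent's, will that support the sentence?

Yes, it will. The baseline matters when you want the actual share, because E8B var knock-downs keep roughly twice the immune IgG binding of parasites without SBP1, a PfEMP1 export protein. You would then add a matched SBP1 knockout and present both estimates.

You are claiming only a minimum, however, and your line's other antigens are unchanged. Whatever the remaining antibodies recognize, a lower baseline could only raise your figure. Divide the parent-minus-knock-down difference by the parental signal, give the resulting 75% as a lower bound, and keep your sentence.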